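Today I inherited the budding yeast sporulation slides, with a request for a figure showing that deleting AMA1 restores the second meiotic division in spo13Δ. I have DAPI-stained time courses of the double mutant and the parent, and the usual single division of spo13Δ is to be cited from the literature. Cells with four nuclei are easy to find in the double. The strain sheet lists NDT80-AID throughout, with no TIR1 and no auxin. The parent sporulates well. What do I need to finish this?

I need spo13Δ NDT80-AID and an untagged double before crediting ama1Δ. The degron alone can drop Ndt80 about tenfold, barely disturbing ordinary meiosis yet letting many spo13Δ cells divide twice. Its presence throughout therefore protects me from nothing.

I'll blot matched meiotic stages from tagged and untagged cells with anti-Ndt80, then score wild type, both singles and the double in each background. The deletion's contribution is the double's two-division fraction minus that of spo13Δ in the same background. If tagged spo13Δ already divides twice, my figure must show the tag as a suppressor.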